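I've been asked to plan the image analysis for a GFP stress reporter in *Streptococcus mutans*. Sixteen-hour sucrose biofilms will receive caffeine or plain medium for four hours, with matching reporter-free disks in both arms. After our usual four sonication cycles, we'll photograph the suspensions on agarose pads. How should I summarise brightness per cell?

Autofluorescence is the obvious worry, but the reporter-free disks will let me subtract it. I'm less sure that each outlined object will be one cell. Whatever travels as a group gets its combined contents credited to an individual. In single-cell blood sequencing, white cells often seem to carry haemoglobin transcripts, probably because red cells slip into their wells.

Here a clump would read as one very bright bacterium. Filtering clumps out might instead discard the strongest responders and understate induction.

No choice of summary fixes that, and I have reason to expect it. Caffeine can leave these biofilms in large pieces after sonication that disperses controls, apparently by inducing a lectin that ties cells to matrix glucans. I'll calibrate on caffeine disks, trying up to 16 ten-second cycles, and give everything the shortest routine that works. Before comparing brightness, I'll confirm that objects larger than pairs make up a similarly small share of cell area in both arms, and that controls haven't dimmed.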